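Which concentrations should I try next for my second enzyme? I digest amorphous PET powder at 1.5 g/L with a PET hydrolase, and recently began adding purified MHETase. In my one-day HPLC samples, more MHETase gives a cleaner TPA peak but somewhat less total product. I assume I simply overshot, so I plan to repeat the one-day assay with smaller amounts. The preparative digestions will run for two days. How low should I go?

Extend the assay before lowering the dose. Even a little free MHETase can slow depolymerization from the outset, whereas clearing MHET helps only after that inhibitor would have accumulated. A one-day screen may favor zero although an intermediate dose wins on day two.

With PET hydrolase fixed, try MHETase at molar ratios of 0, 1:6, 1:3, 1:2 and 1:1. Take samples at 12, 24, 36 and 48 hours, or longer if the gaps are still closing.

Calculate conversion as 192.2 g/mol × moles of (TPA + MHET + BHET) / initial PET mass, since TPA purity can rise while breakdown slows. Divide by the no-MHETase conversion at the matching time, and read values under one as net interference. Select the dose at your two-day harvest, then verify it with an independent series.

Not every lab sees this pattern, so test your pair. Inactive MHETase reveals the penalty alone. Spiking MHETase-free reactions with realistic MHET levels, then subtracting the spike, reveals the inhibition available to relieve.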